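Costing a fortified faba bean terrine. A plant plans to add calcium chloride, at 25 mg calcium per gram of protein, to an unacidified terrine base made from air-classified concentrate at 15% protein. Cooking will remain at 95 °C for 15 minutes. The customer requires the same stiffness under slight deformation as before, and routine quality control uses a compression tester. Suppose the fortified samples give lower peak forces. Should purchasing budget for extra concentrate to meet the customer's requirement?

Measure the storage modulus, G′, before changing the recipe or the budget. In unacidified, heat-set gels of air-classified faba bean, pea and lentil concentrates, calcium chloride reduces compression hardness without a clear change in G′. The customer's requirement concerns a barely deformed gel, while the routine test deforms it heavily. Buying concentrate on the strength of peak force could mean paying to replace stiffness that was never lost.

Work through the problem in this order.

1. Make one batch of base and divide it into replicate portions with and without calcium. Give them the same cook, cooling and storage, so that calcium is the only difference.
2. Run a strain sweep to find the range over which G′ stays constant. Measure every portion within that range at a single frequency, such as 1 rad/s.
3. Run the usual compression test on matching portions.
4. Cut through each formulation and photograph the face. Voids matter because they concentrate stress at large deformation.
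5. Compare the fortified and plain gels on each measurement, allowing for the scatter among replicates.

If hardness falls while G′ holds or rises, the routine test is not tracking the property the customer specified. Record the result as lower hardness. If G′ also falls clearly, the terrine is less stiff, and there are grounds to revisit the formulation.

Do not close the matter as "just air" on seeing holes. Trapped bubbles are one possible cause, but a porous, brittle protein network could give the same readings and a similar cut face. The terrine does resist a hard squeeze less, and the customer should be told so.

Send purchasing the G′ comparison, with hardness and photographs attached. Provided G′ has held, leave the concentrate order as it is.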